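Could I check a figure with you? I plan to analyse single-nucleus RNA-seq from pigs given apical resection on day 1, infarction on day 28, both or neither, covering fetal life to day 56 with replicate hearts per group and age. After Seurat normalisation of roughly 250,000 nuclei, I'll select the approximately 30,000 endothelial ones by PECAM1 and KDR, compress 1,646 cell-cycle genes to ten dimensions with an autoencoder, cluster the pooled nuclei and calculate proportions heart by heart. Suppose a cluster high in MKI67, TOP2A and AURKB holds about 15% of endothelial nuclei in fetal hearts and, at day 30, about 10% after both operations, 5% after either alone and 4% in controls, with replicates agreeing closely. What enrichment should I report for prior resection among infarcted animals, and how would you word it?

Let's start with the denominator. We want the effect of prior resection among infarcted animals, so we set both operations, at 10%, beside infarction alone, at 5%, both on day 30. Dividing by the 4% in controls would give 2.5, but would mix the effects of the two operations.

Could the cluster just be gathering nuclei from one group or collection time? If so, we would expect it to be largely confined to those samples. Instead it appears in fetal hearts and all four day-30 groups, and MKI67, TOP2A and AURKB describe a coherent late cell-cycle state. Its fetal peak makes biological sense, and our comparison is between animals of the same age. A technical effect would have to double this particular state consistently across the doubly operated hearts while barely moving it after either operation alone. Nothing here suggests that.

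Next, do we run short of nuclei? If we assume roughly 20 to 40 hearts, we have around 1,000 endothelial nuclei in each, so we are comparing about 100 cycling nuclei with about 50. Counting error is roughly one percentage point or less per heart, against a five-point gap, and the replicates agree. Calculating proportions heart by heart also stops one large sample from dominating.

So we report about a twofold enrichment, or five percentage points. We could write: "At day 30, two days after infarction, the proportion of endothelial nuclei in the MKI67/TOP2A/AURKB-high cycling cluster was approximately twofold higher in pigs that had undergone day-1 apical resection than in pigs given infarction alone (about 10% versus 5%), compared with 5% after resection alone and 4% in controls." We add the number of hearts and an interval from the per-heart values, and keep the word "cycling", since we measured cell-cycle expression and did not count completed divisions.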